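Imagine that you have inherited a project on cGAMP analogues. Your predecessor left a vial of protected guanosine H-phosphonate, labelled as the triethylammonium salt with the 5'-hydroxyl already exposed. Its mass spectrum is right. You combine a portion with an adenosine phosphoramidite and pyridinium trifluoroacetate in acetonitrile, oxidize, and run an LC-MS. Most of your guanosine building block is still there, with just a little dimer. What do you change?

Most of us would reach for more activator, and then for ethylthiotetrazole. But an activator works on the amidite. If the other partner is sitting undissolved on the glass, as these salts can in acetonitrile, the activated amidite has little to react with.

So put back the step that looked pointless, the treatment with acid and pyridine. Check that your protecting groups can take it. Then, per millimole, use twelve milliliters of dichloromethane, ten equivalents of water, and twelve milliliters of six percent dichloroacetic acid in dichloromethane. Wait ten minutes and add eighteen equivalents of pyridine. Remove the solvent and chase it three times with dry acetonitrile. Do no washing and no chromatography, because the pyridinium dichloroacetate left behind probably does the activating.

Now take it up in dry acetonitrile at 0.4 molar and look. Has it dissolved? Only then add 1.3 equivalents of amidite solution, diluting to 0.1 molar, with no activator.

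We may be making the free H-phosphonic acid, but the species is uncertain and the evidence is narrow. After ten minutes, check for phosphite near 140 ppm by phosphorus NMR.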